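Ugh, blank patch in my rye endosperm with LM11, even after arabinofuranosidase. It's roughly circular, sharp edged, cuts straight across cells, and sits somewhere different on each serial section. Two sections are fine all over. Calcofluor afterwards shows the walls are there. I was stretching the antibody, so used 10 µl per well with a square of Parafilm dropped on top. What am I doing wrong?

That's almost certainly an air bubble under the Parafilm, keeping antibody off the section. A real epitope gap would follow the anatomy and recur in serial sections, and dropping film onto 10 µl easily traps air.

1. Use 20 to 30 µl per well and skip the Parafilm, incubating in a sealed box with wet tissue. Do the same for the enzyme and secondary.
2. Pipette only to the first stop, then check each drop for bubbles.
3. If you must stretch the antibody, lower a small coverslip from one edge instead, so you can see any trapped air.

Your two evenly stained sections should be usable. For the others, soak off any coverslips in PBS, reblock and repeat both antibodies. The patches should fill in, though I wouldn't compare intensities on restained sections.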